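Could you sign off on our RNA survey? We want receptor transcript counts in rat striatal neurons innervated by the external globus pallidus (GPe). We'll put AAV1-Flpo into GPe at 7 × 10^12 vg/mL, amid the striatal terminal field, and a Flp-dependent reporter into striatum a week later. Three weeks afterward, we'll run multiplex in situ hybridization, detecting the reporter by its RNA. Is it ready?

Loss of reporter fluorescence during hybridization needn't concern you, since you're probing its transcript.

However, you're defining a population with a tag that has two entrances. Such a tag can mark a mixture, in proportions that the size of each entrance doesn't predict. Here, neurons sending axons to GPe could join its recipients and blur your expression profile.

Their abundance makes the survey look hopeless, but abandoning it would be premature. Under your conditions, labeling seems predominantly anterograde and transsynaptic. That is unexplained, and other labs have had mixed results, so verify it before buying probes.

Prepare rats with 5% FluoroGold in the same GPe site, allowing at least four days, and others with labeled GPe axons, confirmed by VGAT staining. Reveal striosomes with mu-opioid receptor antibody and count matched areas of striosome and neighboring matrix. Expect FluoroGold cells to divide equally and boutons to prefer matrix about five to one. Proceed if your reporter cells clearly follow the boutons.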